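On a glass-fiber strip that separates blood, the pale plasma zone looks uniform. Yet, for unknown reasons, the band beside the red cells yields the most protein, so cutting closer to it makes the same blood seem richer.

In ancient dental plaque, DNA from an unrecognized sister species can be assigned to a known gum bacterium. Because older samples favor the sister, the gum bacterium seems to have gained virulence genes recently.

In both cases, a different part has been sampled under the same name.

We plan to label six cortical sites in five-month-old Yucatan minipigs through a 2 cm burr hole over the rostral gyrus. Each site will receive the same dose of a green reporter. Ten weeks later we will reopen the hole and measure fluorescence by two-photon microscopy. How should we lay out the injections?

The plan trusts one boundary to enclose the same material twice. If that boundary moves, whatever it excludes seems to have vanished.

| Case | What selects the sample | False reading |
|---|---|---|
| Strip | Position of the cut | More protein |
| Plaque | Species present | Genes gained |
| Pig | Rim of a growing skull | Expression lost |

The analogies cannot tell you which edge is at risk. In these pigs, qualitative observation shows that remodeling buries lateral cortex within 1–3.5 months, while medial cortex stays visible.

Group all six injections in the medial half, spacing them from front to back and avoiding the sagittal sinus and its veins. Map them against cortical vessels. If one is missing at reopening, follow its vessels to the rim, extend the hole laterally, and check fluorescence before recording a failure.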